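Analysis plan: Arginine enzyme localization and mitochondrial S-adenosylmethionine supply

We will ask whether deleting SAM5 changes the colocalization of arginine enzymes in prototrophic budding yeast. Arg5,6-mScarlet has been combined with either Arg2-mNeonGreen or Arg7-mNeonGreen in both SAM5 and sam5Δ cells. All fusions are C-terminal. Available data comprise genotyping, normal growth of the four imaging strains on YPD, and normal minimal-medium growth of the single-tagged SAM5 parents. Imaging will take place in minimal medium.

Eligibility. Each tag pair must support arginine synthesis in both genotypes before its images are compared. We will presume that the Arg2 and Arg5,6 pair requires arginine in SAM5 cells until shown otherwise. These tags can fail together despite healthy parents, and despite cleavage of Arg5,6 that should leave the Arg2-binding kinase untagged. Deleting SAM5 can abolish that requirement, while the Arg7 and Arg5,6 pair can make the deletion mutant auxotrophic. An unchecked comparison could therefore set starving cells against growing ones.

Procedure.

1. We will assemble the untagged strain, all three single-tagged strains and both pairs in each genotype.
2. Washed cells will be spotted in tenfold dilutions from about OD 0.5 on YPD, minimal medium, and minimal medium with 1 mM arginine.
3. Failure confined to a double-tagged strain on minimal medium, with rescue by arginine, will be scored as a combined tag defect in that pathway. If only a full amino acid mixture rescues, we will omit each amino acid in turn and verify that the required set is sufficient.
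4. Liquid minimal cultures will be scored for doublings, calculated as log2(final OD / starting OD). Growth must continue after redilution, since stored nutrients might supply one or two doublings.
5. Each classification will be confirmed in independent isolates.

Handling of failures. A pair that fails in either genotype will be rebuilt with a moved or different tag and retested in both. Otherwise, we will report localization from single-tagged strains. Supplemented cultures will not be substituted, because arginine leaves the defect in place and represses and inhibits its own synthesis.

Limits. Our expectations rest on plate assays in one background, and our tags and linkers may behave differently. A growth defect alone will not be reported as proof of assembly disruption.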